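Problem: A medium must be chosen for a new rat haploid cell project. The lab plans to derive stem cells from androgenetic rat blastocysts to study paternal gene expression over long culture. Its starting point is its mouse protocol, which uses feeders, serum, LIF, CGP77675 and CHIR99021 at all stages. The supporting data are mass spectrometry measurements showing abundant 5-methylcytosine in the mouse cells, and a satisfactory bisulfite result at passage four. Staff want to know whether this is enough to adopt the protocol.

A quick approval would mistake high total methylation and one early test for lasting imprints. Mouse lines held in this serum medium gradually lose H19 and IG-DMR methylation, and bulk 5-methylcytosine does not report on those sites.

**Remedy:** Correct the mouse protocol before adapting it. Hold fibroblast feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and antibiotics constant from the day of plating. Grow zona-free blastocysts in DMEM with 15% fetal bovine serum, β-mercaptoethanol, nucleosides, glutamine and nonessential amino acids. Allow only one or two passages there, then transfer permanently into serum-free N2B27, made from 1:1 DMEM/F12 and Neurobasal, N2, B27 and 2 mM GlutaMAX. Sort haploids routinely. Do not remove serum from the plating step, because mouse outgrowths then fail to passage.

**Verification:** This schedule is untested in rats, whose stem cells may respond differently to serum and inhibitors. Run a small pilot, confirm that undifferentiated lines establish, and bisulfite-sequence both regions at early and late passages before committing. Rederive any line that has already lost its imprints.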